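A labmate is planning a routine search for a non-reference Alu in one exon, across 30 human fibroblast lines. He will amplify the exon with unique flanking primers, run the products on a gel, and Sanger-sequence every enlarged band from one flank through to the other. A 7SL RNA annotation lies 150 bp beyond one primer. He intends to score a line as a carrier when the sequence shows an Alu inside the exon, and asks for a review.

His scoring is sound. Nearness to 7SL matters when human Alu insertions are inferred from mapped sequencing reads, where such candidates are often false, going by PCR without a matched comparison. He will instead read the whole inserted element and both junctions in a locus-specific product that does not include the 7SL sequence. Neither confusion of 7SL reads with Alu nor mismapping among repeat copies has any route into that result. He should run the screen as planned and count every line whose sequence shows the Alu as a carrier.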